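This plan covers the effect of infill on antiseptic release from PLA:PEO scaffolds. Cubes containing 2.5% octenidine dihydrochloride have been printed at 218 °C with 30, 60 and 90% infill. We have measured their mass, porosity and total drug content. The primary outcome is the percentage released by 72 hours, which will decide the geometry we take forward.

Soaking the cubes in water is the natural choice, since the supplied salt dissolves there. However, printing heat can sharply reduce its solubility while sparing its activity, masking any infill effect.

We will therefore begin with 2 wt% Tween 20. Drug heated to mimic extrusion and printing will provide the solubility, S, in this medium at 37 °C. A cube holding drug mass M will receive a volume of at least 3M/S. Because the supporting evidence is sparse, matched cubes in water will test the medium's influence. Tween values will be reported as releasable drug.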